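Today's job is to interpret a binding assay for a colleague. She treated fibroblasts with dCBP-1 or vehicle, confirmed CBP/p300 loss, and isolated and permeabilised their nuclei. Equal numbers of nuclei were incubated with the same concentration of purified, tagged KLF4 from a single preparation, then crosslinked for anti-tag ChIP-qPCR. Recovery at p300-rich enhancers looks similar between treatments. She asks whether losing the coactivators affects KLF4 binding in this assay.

Flat signal would worry me if the cells had made KLF4 from an inducible transgene. Degrading CBP/p300 can boost such expression and so cover up a binding defect, which calls for separately tuned inducer doses. Her tagged protein was pipetted in at a fixed concentration, however, so the drug had no way to increase its supply. I will calculate percent input as usual and compare treatments across replicates, alongside negative control regions. If they agree, I will report no detectable requirement for CBP/p300 in isolated nuclei at this KLF4 concentration.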